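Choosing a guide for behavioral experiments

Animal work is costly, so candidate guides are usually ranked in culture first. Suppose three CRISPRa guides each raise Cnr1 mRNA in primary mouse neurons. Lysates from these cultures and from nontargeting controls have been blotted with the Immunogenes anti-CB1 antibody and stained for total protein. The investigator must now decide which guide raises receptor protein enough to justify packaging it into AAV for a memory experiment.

Rank the guides on the faint ~45 kDa band, which can rise about two- to fivefold. The dominant ~33 kDa band barely moves, so using it or the sum makes good guides look ineffective. Knockout validation shows dependence on the gene without guaranteeing a response to added transcription.

Measure each band within its linear range, correct for loading, and divide by that band's control mean. Record both ratios. Because laboratories have had mixed results, verify the pattern in new cultures and test the winning guide with a second antibody before packaging.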